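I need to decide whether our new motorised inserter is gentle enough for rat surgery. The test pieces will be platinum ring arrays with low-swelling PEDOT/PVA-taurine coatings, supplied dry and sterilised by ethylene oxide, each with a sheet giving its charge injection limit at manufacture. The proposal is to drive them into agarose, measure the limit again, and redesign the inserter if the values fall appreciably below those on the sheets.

Those sheets could make me condemn a perfectly good inserter. Drying and sterilisation leave this coating with a lower limit, so the proposed difference would include a loss that precedes insertion. Matching charge storage capacities would not reassure me, since that measure initially misses the change.

I need my own starting values. I will rehydrate the sterile arrays for 24 hours in buffered saline, then increase balanced biphasic pulses, at 100 microseconds a phase, until the final cathodic voltage minus access voltage reaches −0.6 V versus Ag/AgCl. The limit is the charge in that phase divided by geometric area, averaged over each array's sites.

Next I will insert them into 0.6% agarose at 2–6 mm/s, return them to saline and repeat the same measurement. I expect little electrical change from insertion itself. I must also examine the whole array under the microscope, because normal readings can coexist with detached coating elsewhere.

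I will judge the inserter on that inspection and on the ratio of the post-insertion limit to the sterilised, rehydrated one.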